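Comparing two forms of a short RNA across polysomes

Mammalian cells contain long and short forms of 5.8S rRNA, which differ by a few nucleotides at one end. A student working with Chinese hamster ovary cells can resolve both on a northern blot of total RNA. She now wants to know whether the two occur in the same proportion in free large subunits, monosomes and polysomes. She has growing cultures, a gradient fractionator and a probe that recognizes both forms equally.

The RNA in question is a structural part of the 60S subunit. It is extensively base-paired with 28S rRNA and held by ribosomal proteins, so it stays in place through ordinary lysis and centrifugation. Small RNAs that bind ribosomes loosely are a different matter. They can dissociate, appear free and separate from their partners, and retaining them may require about 2% formaldehyde followed by sonication. Neither form of 5.8S rRNA faces that risk. A native gradient is appropriate, and its sharper peaks help to separate 60S from 80S.

1. Treat subconfluent cultures with 100 µg/mL cycloheximide for 5 minutes. Wash and collect them in cold PBS containing the drug.
2. Lyse for 10 minutes on ice in 20 mM Tris pH 7.5, 100 mM KCl, 5 mM MgCl₂ and 0.5% Triton X-100, with DTT, cycloheximide and RNase inhibitor.
3. Clear for 10 minutes in a cold microcentrifuge. This removes the nuclei and most immature subunits.
4. Layer the supernatant on 10–50% sucrose in the same salts. Spin for about 2 hours at 36,000 rpm and 4°C in an SW41 rotor.
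5. Collect fractions while recording absorbance at 254 nm, and pool the light, 40S, 60S, 80S and polysome regions separately.
6. Extract the RNA, resolve it on a denaturing polyacrylamide gel, and blot with the shared probe. Keep both bands within the linear range of the detector.
7. In each pool containing large subunits, divide the long-form signal by the sum of both forms. Compare these proportions across at least three independent cultures.

Because both forms are measured in one lane, differences in recovery between pools largely cancel. Both should be scarce in the light and 40S pools. Substantial signal there calls for a check on RNA degradation or mixing of fractions before the proportions are interpreted.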